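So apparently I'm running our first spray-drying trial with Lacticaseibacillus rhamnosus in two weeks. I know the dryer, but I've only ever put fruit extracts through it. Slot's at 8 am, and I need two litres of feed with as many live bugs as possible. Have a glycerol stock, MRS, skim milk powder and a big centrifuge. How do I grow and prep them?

I'd grow 4 litres to early stationary phase, when cells tolerate drying better, and concentrate them into 2 litres of 20% skim milk. Expect roughly 2 to 5 × 10⁹ CFU/ml. Rehearse next week to check timing and yield.

1. Five days before, streak onto MRS agar and incubate for 48 hours at 37 °C, preferably anaerobically.
2. Two days before, inoculate a colony into 50 ml MRS and grow overnight.
3. At noon the day before, add 40 ml to 4 litres of warm MRS. Grow static at 37 °C for about 18 hours.
4. Make 400 g milk powder up to 2 litres, heat at 90 °C for 30 minutes, and refrigerate.
5. At 6 am, spin at 5,000 g for 15 minutes at 4 °C.
6. Drain well, resuspend in the milk, sieve to protect the nozzle, and keep cool and stirred.

If that needs several spins, harvest an 18-hour culture the previous afternoon and refrigerate the pellets. Add the milk in the morning so that it can't sour.

Outlet temperature matters most for survival, so stabilise on plain milk at 70 to 75 °C, with the inlet around 140 to 160 °C. Plate both feed and powder, comparing CFU per gram of solids, and promptly refrigerate the powder in sealed foil with desiccant.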